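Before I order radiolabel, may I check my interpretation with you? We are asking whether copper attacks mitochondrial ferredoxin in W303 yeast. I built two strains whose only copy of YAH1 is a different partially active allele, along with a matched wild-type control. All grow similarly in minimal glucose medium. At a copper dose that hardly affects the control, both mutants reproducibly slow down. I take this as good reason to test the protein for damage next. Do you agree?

Yes, your reading is sound. W303 causes trouble when the test depends on extra ferredoxin improving growth. With the respiratory regulator Hap1 working, cells may already have more capacity than they need, so a negative result says little, and a mildly impaired host such as BY4741 is preferable. Your alleles lower ferredoxin activity, however, and that kind of test can reveal copper sensitivity even in a robust background. You have no reason to rebuild the strains.

Go ahead with the labeling. Preload cells expressing wild-type ferredoxin with iron-55, wash away the free label, and split the culture. Incubate one half with copper and the other without, immunoprecipitate the ferredoxin, and count the retained iron. Check recovery by immunoblot and express counts per amount of protein, so that lost protein is not mistaken for lost iron. Repeat with independent cultures.

A copper-dependent fall in iron per protein would support damage to the cluster. Your growth data already show that ferredoxin function matters for copper tolerance, and this measurement addresses whether the protein itself is affected.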